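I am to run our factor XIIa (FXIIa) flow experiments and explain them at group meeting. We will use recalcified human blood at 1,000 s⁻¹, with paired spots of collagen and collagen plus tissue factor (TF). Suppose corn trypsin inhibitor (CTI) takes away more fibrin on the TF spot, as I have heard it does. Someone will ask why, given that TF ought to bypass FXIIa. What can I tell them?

I can say that TF does not make this assay independent of FXIIa. Collagen alone yields almost no fibrin, while collagen/TF yields plenty and loses a greater absolute amount to CTI. Blood severely deficient in factor XII also makes less fibrin on TF, though sometimes only slightly less.

Why the effect is larger with TF remains unsettled. TF might encourage factor XII activation, perhaps through platelet polyphosphate. Alternatively, FXIIa generated during blood handling might just add to a modest TF trigger. My paired spots would not distinguish these ideas, so I will present both as possibilities.

Choosing a surface doesn't require the mechanism, but it does require a local check, because labs' results disagree. I will draw about three donors into citrate with and without 40 µg/mL CTI, perfuse duplicates for eight minutes, and ask whether the loss on TF exceeds the loss on collagen by more than duplicates vary. Unless the answer goes against it, collagen/TF will be one of our primary surfaces for testing FXIIa inhibition.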